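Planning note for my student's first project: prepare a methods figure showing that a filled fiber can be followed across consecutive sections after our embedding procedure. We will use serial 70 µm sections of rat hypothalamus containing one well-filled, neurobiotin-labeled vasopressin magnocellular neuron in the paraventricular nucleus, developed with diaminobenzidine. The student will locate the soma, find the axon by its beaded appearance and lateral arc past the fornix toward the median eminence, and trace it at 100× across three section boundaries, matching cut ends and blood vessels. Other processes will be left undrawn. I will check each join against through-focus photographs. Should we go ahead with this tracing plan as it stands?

The figure has to show that one filled fiber can be followed across section boundaries after embedding, so each possible error should be judged against that claim.

The first concern is identity. Magnocellular dendrites can also look beaded, and the axon often arises from a proximal dendrite, so beading near the soma could mislead a beginner. However, the long lateral arc past the fornix is a much better guide, and the plan uses it. Even a dendrite followed correctly through the series would demonstrate continuity. Likewise, leaving collaterals and other processes undrawn would matter for a description of the neuron's projections, but the figure makes no claim to completeness.

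The second concern is a false join. This is a serious problem when many labeled fibers meet a cut surface together, but here there is only one filled cell. A branch of that cell, or a faint process labeled through dye coupling, would have to match the position and direction of the cut end relative to the same blood vessels. The through-focus photographs provide a check that the paired ends actually reach the facing surfaces.

The third concern is whether enough fiber will be visible. Crossing three boundaries requires passing through two whole sections and into their neighbors, a little over 140 µm along the cutting axis. The route toward the median eminence extends well beyond that laterally, ventrally and caudally, and the neuron is well filled. Diaminobenzidine product will not bleach during slow tracing, and 70 µm sections lie within the working distance of a typical 100× oil objective. Shrinkage alters measured lengths, which are not being reported, while any surface loss severe enough to prevent matching is exactly what the exercise should reveal about the embedding.

None of these poses an appreciable risk of a misleading figure, and the tracing should go ahead as planned.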